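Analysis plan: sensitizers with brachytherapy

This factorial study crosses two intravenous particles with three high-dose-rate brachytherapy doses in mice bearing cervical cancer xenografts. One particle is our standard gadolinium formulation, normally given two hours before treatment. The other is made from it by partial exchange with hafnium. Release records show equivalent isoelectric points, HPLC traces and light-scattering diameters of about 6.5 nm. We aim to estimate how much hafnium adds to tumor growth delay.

**Timing remains unassigned pending a pilot.** Release tests cannot establish equal clearance. Light scattering can overlook a 1–2 nm increase, which near the kidney's filtration limit may greatly prolong circulation. That explanation is provisional, so the pilot proceeds regardless of sizing.

**Sizing.** Both formulations will undergo Taylor dispersion with ICP-MS. After Gaussian decomposition into particles and fragments, we will compute D = r²t/(24σ²) and diameter kT/(3πηD) (r, capillary radius; t, mean elution time; σ², temporal variance; kT, thermal energy; η, viscosity).

**Pilot.** Three xenografted mice per formulation and time will receive the treatment dose, with collection at 1, 2, 4 and 24 hours and day 7. We will quantify both metals in blood, tumor, kidney, liver, spleen and tissue beside the applicator, comparing their ratio with the injectate.

**Decision rule.** Each formulation receives an interval combining sustained tumor content with depleted blood and adjacent tissue. Maximum uptake alone does not qualify, because circulating metal can amplify normal-tissue dose.

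**Attribution.** If intervals differ, we will add arms sharing an interval before ascribing any benefit to hafnium.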